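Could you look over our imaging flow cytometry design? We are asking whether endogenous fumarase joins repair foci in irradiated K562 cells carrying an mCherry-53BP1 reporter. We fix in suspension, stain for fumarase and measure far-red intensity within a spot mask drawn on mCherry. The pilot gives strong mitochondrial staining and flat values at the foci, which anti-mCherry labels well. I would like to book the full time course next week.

Add two tubes before committing. Your antibody could work in mitochondria yet miss fumarase inside foci, and collecting more events would only repeat that error. Anti-mCherry demonstrates entry, but says nothing about whether fumarase epitopes are exposed.

Replace fumarase's mitochondrial targeting sequence with GFP, preserving the epitopes. Express this alone in one tube and with the reporter in another. Irradiate and stain both like your samples.

Draw spot masks on GFP and select those overlapping mCherry. For GFP and far-red separately, divide mean spot intensity by that of the surrounding nucleoplasm, subtracting background first. Include low expressers, verify that diffuse fusion stains, and choose separate acquisition settings for endogenous protein.

When both ratios rise together, your flat values support no detectable enrichment. When only GFP rises, recruitment is undetermined, so try another fixation or antibody and retest. A fusion that avoids the foci validates nothing, while one that enters them does not prove native recruitment. This failure is sparsely documented, and these tubes will check for it in your system.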